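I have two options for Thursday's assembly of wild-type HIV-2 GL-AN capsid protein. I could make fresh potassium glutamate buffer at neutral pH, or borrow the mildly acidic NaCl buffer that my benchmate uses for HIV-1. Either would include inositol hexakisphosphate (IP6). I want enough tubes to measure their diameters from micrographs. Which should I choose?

Neutral glutamate is my choice. It gets this protein assembling within minutes, whereas NaCl could leave my grids nearly bare. Acidic glutamate wouldn't serve either, since spheres dominate below pH 7.

My final concentrations will be 1 M potassium glutamate, 50 mM potassium HEPES at pH 7.0, 1 mM IP6 and 200 µM protein, with sixty minutes at 37 °C.

Experience varies from lab to lab, so I'll add matched reactions in 1 M sodium glutamate and in 1 M and 3 M NaCl. I'll view them all under the electron microscope and measure the preparation with well-ordered tubes.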